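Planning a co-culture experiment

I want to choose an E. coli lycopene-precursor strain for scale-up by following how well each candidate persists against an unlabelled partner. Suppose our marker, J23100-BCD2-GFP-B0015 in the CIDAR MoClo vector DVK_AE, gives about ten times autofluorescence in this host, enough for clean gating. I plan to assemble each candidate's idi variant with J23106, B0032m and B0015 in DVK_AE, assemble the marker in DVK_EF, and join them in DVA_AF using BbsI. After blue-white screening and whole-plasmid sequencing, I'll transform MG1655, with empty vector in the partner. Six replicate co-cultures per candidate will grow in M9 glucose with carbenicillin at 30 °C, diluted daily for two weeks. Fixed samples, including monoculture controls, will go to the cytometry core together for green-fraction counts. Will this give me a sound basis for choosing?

Green fraction measures persistence only while candidate cells remain distinguishable from their partner. The tenfold signal was obtained with the marker alone in DVK_AE, whereas the experiment uses it in a different setting. Moving it to the EF position replaces the four-base fusion site immediately upstream of J23100. That junction looks like inert assembly sequence, but bases so close to the short promoter's minus 35 element can affect polymerase binding and change expression appreciably. BCD2 buffers translation against sequence context and does not protect transcription. The new backbone and upstream idi unit add further uncertainty, and sequencing cannot establish brightness.

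Handling could narrow the margin further. Fixation can dim GFP and raise autofluorescence, and early samples will wait about two weeks longer than late ones. Dim candidates would then be counted as partner cells, potentially mimicking a fitness difference or a trend. Monoculture controls would reveal the overlap, but only after the whole experiment had finished, when badly merged populations could not be recovered.

Other concerns carry less weight. GFP imposes a cost, and the empty vector may express the lacZ alpha fragment, but both are common to all comparisons and should largely preserve the ranking. Beta-lactamase can shelter plasmid-free cells, although daily fresh carbenicillin limits this, and losing the construct is itself relevant to persistence. B0015 should restrict readthrough from idi. Lycopene should not interfere optically, because these strains lack the genes to make it. Persistence does not measure precursor output, but it is a legitimate criterion among otherwise acceptable producers.

The main risk is therefore that the finished marker will not gate as cleanly as the original. That is plausible rather than certain, and it justifies one precaution. Before starting the co-cultures, run each final strain and known mixtures with the partner through the intended growth, fixation, storage and cytometry, rebuilding with the marker in the AE position if separation is poor. If known fractions are recovered, the persistence ranking should be reasonably dependable.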